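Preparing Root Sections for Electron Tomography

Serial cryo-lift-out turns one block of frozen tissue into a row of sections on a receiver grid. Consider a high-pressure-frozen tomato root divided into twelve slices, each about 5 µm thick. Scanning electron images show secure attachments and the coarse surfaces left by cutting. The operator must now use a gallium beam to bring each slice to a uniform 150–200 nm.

The customary approach is to polish the leading face gently and then coat it. Thickness streaks, called curtains, persist, probably because the unprotected top imprints its roughness on the face during polishing.

The top must therefore be capped beforehand, using about 20 seconds of organometallic platinum deposition. The face is polished through the cap at 30 kV and 1 nA, then coated for about a minute to form a continuous shield for thinning.

Experience differs among laboratories. Operators should confirm by cryo-TEM that the platinum band has no voids and that curtaining is minimal.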